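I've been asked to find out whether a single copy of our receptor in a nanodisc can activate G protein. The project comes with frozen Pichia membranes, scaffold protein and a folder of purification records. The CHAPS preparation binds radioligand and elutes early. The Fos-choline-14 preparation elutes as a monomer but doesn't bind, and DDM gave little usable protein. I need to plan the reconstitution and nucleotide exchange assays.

The only active material elutes early, so I could be loading oligomers into my supposedly single-copy discs. I need active monomers first. I'll extract with 0.25% Fos-choline-14 and 0.1% CHAPS, then purify with 0.1% of each. Tapering toward mostly CHAPS would invite the oligomers back, so Fos-choline-14 stays at least equal by weight. It provides the micelles, letting CHAPS preserve binding well below its own micellar threshold. This is only established for MT1, so I'll verify monomer binding and negative-stain particle size before assembling anything.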